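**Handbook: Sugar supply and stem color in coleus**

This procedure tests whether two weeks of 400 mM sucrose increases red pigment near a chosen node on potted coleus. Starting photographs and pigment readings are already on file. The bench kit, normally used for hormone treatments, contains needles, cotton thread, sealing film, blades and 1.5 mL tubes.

Unchanged color after wick feeding could be mistaken for insensitivity to sugar, because solutions of 300 mM or more can crystallize even on covered cotton.

1. Keep 400 mM, since dilution changes the question.
2. Cut the blade off that node's leaf and immediately immerse the attached stalk in solution. This bypasses cotton and limits air entry.
3. Refill regularly so the cut stays submerged.
4. After a week, trim 0.5 cm and reimmerse to renew uptake.
5. Weigh tubes against an evaporation blank, because this rose technique needs piloting in coleus.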